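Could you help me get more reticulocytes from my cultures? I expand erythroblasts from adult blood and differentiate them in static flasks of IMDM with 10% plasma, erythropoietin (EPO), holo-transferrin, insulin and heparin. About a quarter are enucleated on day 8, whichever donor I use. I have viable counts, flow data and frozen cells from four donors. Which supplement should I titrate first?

Test the basal medium first. IMDM's nutrient and salt concentrations differ from those in blood, and 10% plasma does not compensate. Human plasma-like medium (HPLM) can roughly double day 8 enucleation while giving more cells. The evidence comes from one laboratory, so check it in yours.

1. Split cells from at least three donors between IMDM and HPLM, matching supplements, density and feeding.
2. Refresh on days 3 and 6, and harvest on day 8.
3. Score CD235a-positive, DRAQ5-negative cells as enucleated, and confirm on cytospins. Exclude extruded nuclei, which are under about 7 µm, from counts.
4. Choose the base by yield, calculated as viable count × enucleated fraction ÷ cells seeded.

If HPLM wins, simplify its supplements to 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO. Insulin and heparin are unnecessary with serum, although plasma still needs 4 U/mL heparin to prevent clotting. Until you have compared the bases, report your rate as specific to IMDM on day 8, with the medium as a likely limitation.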